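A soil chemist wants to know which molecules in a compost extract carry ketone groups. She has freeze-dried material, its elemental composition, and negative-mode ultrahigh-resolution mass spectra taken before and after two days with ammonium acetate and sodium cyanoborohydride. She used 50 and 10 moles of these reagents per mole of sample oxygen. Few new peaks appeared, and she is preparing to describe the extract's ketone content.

Calling this extract ketone-poor could mistake poor labeling for absence. Each ketone converted to an amine gains nitrogen and 1.0316 Da, so product signal roughly follows:

signal ∝ ketone amount × fraction converted × recovery × ionization response.

Signal therefore says little about ketone amount until the other factors are favorable. Simple kinetics suggests that more reagent raises conversion toward a plateau. In natural organic matter, however, labeling can peak and then fall, and a fivefold overdose can halve the nitrogen-containing signal. The cause is unknown, and the evidence comes from river material, so compost needs its own check.

Since one weak signal fits either side of a peak, several doses are needed. Calculate millimoles of oxygen as sample milligrams × oxygen mass fraction / 16. Run ammonium/hydride equivalents of 2/0.4, 10/2 and 50/10 for 48 hours, with replicate reagent-free controls. Because ionization also affects signal, measure extracted nitrogen too, and choose the dose where both peak. Extending that reaction to a week raises conversion but costs carbon recovery. Conversion stays incomplete, so report a lower bound, which includes any aldehydes.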